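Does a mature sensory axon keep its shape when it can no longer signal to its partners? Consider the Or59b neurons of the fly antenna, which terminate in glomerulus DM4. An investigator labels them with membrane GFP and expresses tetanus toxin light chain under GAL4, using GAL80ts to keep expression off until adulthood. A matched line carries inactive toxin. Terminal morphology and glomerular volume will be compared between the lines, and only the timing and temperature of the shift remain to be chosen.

The shift sets the toxin dose, which should be the smallest that blocks release. A week or more at 30°C risks damaging the very axons being measured, especially in young adults. Such damage could pass for a structural response to silencing, and the inactive line cannot expose the error because it produces neither effect.

Raise the flies at 17°C and keep them there until about eight days after eclosion, when they tolerate the toxin better. Transfer both lines to 27.5°C for roughly four days, then dissect. Compare unnormalized volumes, since scaling each line to its own baseline would erase the difference of interest.

This schedule derives from observations in one receptor class, and how much damage it prevents is uncertain. For a new driver or insertion, test several ages, temperatures and durations, scoring coded images for beading, fragmentation and loss before measuring volume. Injury calls for older animals or a cooler or briefer shift. Verify the block by imaging odor responses in projection neurons, and use the mildest effective condition.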